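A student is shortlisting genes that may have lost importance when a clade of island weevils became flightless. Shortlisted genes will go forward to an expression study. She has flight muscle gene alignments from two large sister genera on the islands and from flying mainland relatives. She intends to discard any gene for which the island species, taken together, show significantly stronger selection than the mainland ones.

**1. The island clade contains two large genera. Why does that matter?**

A pooled RELAX test gives both one selection intensity, K. One genus can drive significant intensification (K > 1) while the other is relaxed (K < 1).

**2. What should she run before discarding anything?**

She should test each genus, including internal branches, against an explicit mainland reference, leaving the other unlabelled and correcting for multiple tests.

**3. How does this affect her shortlist?**

Genes significantly relaxed in either genus stay, listed under that genus. Those intensified in both can go. Nonsignificant results remain undecided.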